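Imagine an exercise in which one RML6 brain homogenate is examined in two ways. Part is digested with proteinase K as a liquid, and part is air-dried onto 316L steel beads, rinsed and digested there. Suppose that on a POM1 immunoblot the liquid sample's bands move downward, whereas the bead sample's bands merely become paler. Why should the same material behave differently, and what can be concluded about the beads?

On these beads, resistant prion protein withstands digestion while keeping its original apparent size. Two explanations await testing: attachment to metal may hide the cleavage sites, or dried aggregates may be packed too tightly for the protease to penetrate. Requiring the customary 6–8 kDa loss therefore misreads contaminated steel as incompletely digested.

The deciding comparison is with uninfected beads processed in exactly the same way. If they retain bands, adjust the digestion and repeat. If their signal disappears and the liquid sample shifts, count the pale, unmoved bands as resistant prion protein.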